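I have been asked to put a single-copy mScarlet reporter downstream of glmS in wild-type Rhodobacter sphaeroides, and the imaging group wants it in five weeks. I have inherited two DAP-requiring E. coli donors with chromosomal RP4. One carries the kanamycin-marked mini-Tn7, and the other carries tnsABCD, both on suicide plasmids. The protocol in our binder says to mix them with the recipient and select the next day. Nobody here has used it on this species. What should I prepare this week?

The binder's three-strain mating can give no colonies at all in this recipient, so I need two additions. The first is a fourth strain carrying an RP4 helper such as pEVS104. It looks redundant beside my donors, but it improves recovery for unknown reasons. The second is a recipient that already makes transposase, since brief expression from a suicide plasmid is probably limiting. The evidence is thin, so I will include a mating without the helper for comparison.

1. I will obtain the helper in a DAP-requiring host so that I can counterselect it.
2. Today I will also start introducing a replicating pBBR1 plasmid that constitutively expresses tnsABCD into Rhodobacter. Waiting for a failure would cost me a round of strain construction.
3. Meanwhile, I will wash cultures, adjust them to OD600 3, and mix 1 mL wild-type recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.
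4. I will pellet at 4,000 × g, spot on antibiotic-free agar with DAP, and mate at 30°C. These conditions are only starting points, so I will run several spots, both for four hours and overnight.
5. I will resuspend each in 1 mL and plate dilutions and the concentrated remainder on Sistrom's medium with kanamycin and no DAP. Plates lacking both will give total recipient CFU. Resistant CFU divided by that total is my frequency.
6. If colonies are scarce, I will grow the pBBR1 recipient under selection, using 25 µg/mL spectinomycin if that is its marker, and mate in the transposon. I will then grow integrants without selection for 24 hours and patch twenty for marker loss, expecting roughly a third to be cured.
7. Before handing anything over, I will confirm the junction by PCR, measure fluorescence, and compare growth with the parent in the imaging medium.

I should also look at the reporter's promoter now, because E. coli lac is reportedly inactive in Rhodobacter.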